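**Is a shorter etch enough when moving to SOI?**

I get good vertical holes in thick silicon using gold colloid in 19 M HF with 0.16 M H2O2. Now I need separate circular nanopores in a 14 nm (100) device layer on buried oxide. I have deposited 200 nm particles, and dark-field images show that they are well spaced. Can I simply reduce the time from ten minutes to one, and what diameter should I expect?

One minute is about right, but you also need around eight times less peroxide. With 0.16 M, big particles can stay on a thin layer and wander across it, slicing sub-10 nm slits that reach micrometer lengths. The likely cause is continued oxidation once the buried oxide has closed the downward route. Having HF in great excess does not prevent this.

Prepare a fresh batch from 160 volumes of water, 320 of 49% HF and one of 30% H2O2, giving about 20 mM peroxide. Shield exposed backside oxide and use just 10–20 µL per chip, with full HF protection, as minor skin contact can be lethal. Your particles should then detach and leave 4–5 nm pores.

Try one chip first, since this setting is supported only qualitatively, on slightly thicker silicon. Scan several micrometers at a time by SEM, and answer any slits by halving peroxide at constant HF. Circular oxide undercuts in differential interference contrast indicate round openings, even if a few surface trails remain. Use TEM for sizing.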